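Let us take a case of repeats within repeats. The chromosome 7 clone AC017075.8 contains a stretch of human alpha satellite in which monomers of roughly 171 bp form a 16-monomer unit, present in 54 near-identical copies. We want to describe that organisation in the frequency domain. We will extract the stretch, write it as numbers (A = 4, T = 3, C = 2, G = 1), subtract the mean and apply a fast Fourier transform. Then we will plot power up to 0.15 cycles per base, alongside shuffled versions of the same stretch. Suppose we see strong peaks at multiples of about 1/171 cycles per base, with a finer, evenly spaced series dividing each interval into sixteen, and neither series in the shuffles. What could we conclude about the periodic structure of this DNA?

A sixteen-monomer unit spans about 2,736 bp, so 54 copies cover roughly 148 kb. Repeating that unit produces lines at multiples of 1/2,736 cycles per base, and similarity among its monomers reinforces every sixteenth line, at multiples of 1/171. The fine lines lie about 54 frequency bins apart and are easily resolved.

The arbitrary base coding deserves consideration, because it weights some base differences more heavily and can strengthen or suppress individual harmonics. However, a fixed substitution cannot create a period absent from the sequence. It could have hidden the pattern, but both series are visible, so only their relative heights remain dependent on the coding.

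Leakage from the finite stretch could also put structure beside strong peaks. Its scale is about 1/148,000 cycles per base, however, which is 54 times too fine to explain the subdivisions. The shuffles further show that base composition alone is insufficient.

The spectrum therefore supports two nested periodicities: a monomer of about 171 bp and a conserved higher-order unit of sixteen monomers, about 2.7 kb. The fine series shows that differences among monomers recur in the same order from unit to unit, since identical or independently diverged monomers would give only the coarse series.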